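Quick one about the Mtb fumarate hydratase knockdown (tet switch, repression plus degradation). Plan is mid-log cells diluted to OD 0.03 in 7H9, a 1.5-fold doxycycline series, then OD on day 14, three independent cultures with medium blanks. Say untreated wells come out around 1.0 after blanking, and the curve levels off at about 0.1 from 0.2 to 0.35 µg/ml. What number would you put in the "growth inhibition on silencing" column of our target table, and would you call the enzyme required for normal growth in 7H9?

My first thought is that using doxycycline as a switch assumes the cells are otherwise indifferent to it. That is largely true at low doses in mammalian cells, but Mtb has bacterial ribosomes, so could this be ordinary antibiotic inhibition? The drug alone would have to remove most of the growth at 0.2 µg/ml, whereas its MIC against Mtb is roughly several µg/ml. I would also expect toxicity to keep deepening with dose. A plateau above the inoculum looks more like a saturated switch, although the range is narrow. Running the parental strain through the same series would measure any small direct contribution.

Next I think about OD, which works best for dispersed, fast-growing bacteria read before they saturate. Mtb clumps, but with the usual detergent in 7H9 I can't see that producing a tenfold, dose-dependent gap. The untreated wells may be slowing or leaving the linear range by day 14, which would make me slightly underestimate the effect.

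For the arithmetic, 1 − 0.1/1.0 gives 90%. If I subtract the inoculum, assuming it was measured on the same optical scale, I get 1 − 0.07/0.97, or about 93%. The silenced cultures managed roughly 1.7 doublings in OD against about five in the controls. That residual could easily be growth while the enzyme was being cleared and fumarate was accumulating, so I wouldn't take it as evidence of a bypass.

I would enter about 90%, annotated as the reduction in blanked day-14 OD relative to untreated cells at 0.2–0.35 µg/ml doxycycline. And yes, I would call fumarate hydratase required for normal growth in 7H9. Whether silencing kills the cells or only arrests them would take CFU counts.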